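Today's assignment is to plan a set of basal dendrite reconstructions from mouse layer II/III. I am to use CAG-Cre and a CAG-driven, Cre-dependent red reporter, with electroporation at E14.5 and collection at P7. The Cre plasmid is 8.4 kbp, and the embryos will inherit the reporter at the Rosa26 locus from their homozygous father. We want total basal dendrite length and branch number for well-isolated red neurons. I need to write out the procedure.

Cre plus a reporter makes me think about plasmid size. When two plasmids of different lengths are electroporated together into embryonic mouse cortex, the larger labels superficial neurons and the smaller also labels deeper ones, even with a shared promoter and equal molarity. Similarly, a small reporter plasmid with a larger Cre plasmid leaves unswitched Purkinje cells concentrated in the posterior vermis.

Here, though, the reporter is inherited. Every neuron already has it in a chromosome, and Cre is the only plasmid in my pipette. There is no second plasmid to travel farther through the tissue, enter more readily or stay detectable at a lower dose. Wherever Cre acts, the reporter is there to respond. The standard procedure is the right one.

I will set up timed matings with the homozygous reporter males, so every embryo carries the allele. I will prepare the Cre plasmid as usual, check it uncut on a gel and keep it on ice. Since I need separable arbors, I will use our normal dilution for sparse labeling.

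At E14.5 I will inject one lateral ventricle. The two negative electrodes go at the sides of the head, and the positive goes over the cortical area we want. I will give six 50 ms pulses at 35 V with 1 s between them, then return the embryos and let the litter be born.

At P7 I will fix the brains, cut thick sections and collect confocal stacks of isolated red neurons in layer II/III. From each tracing I will take total basal length and branch count, keeping track of which animal it came from.

I will use the 8.4 kbp Cre plasmid as it is and request the matings today.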